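Dear student,

Methanolic hydrochloric acid has a simple job in synthesis, which is to take off a protecting group. Given a very electron-rich brominated ring, it can also take off bromine or leave chlorine there, probably because acid makes bromination reversible.

Crystallographers employ a kinase to put phosphate on a chosen peptide. It probably decorates the attached linker too, which can then sit backwards in a partner protein's groove and be misassigned. Neither reagent can be assumed to confine itself to the site its user had in mind.

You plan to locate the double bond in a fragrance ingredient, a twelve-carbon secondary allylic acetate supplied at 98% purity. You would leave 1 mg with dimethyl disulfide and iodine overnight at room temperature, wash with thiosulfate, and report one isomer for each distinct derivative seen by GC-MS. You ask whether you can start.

Your acetate is as exposed as that bromine, and its replacements could be misassigned like that linker. You might report isomers that the bottle never held.

Longer allylic fatty acetates hardly react overnight. Even four days gives mainly a pair of mono(methylthio) alkenes, with little tris(methylthio) product. Their alcohols mainly form normal adducts, which acid hydrolysis degrades mostly to thioethers. I suspect your shorter compound will follow suit.

First give a known, single-isomer allylic acetate of similar length four days. Two positional isomers, each 12 mass units lighter, would confirm the exchange. In that case, treat each pair as one three-carbon unit. Then hydrogenate some untreated ingredient over Adams' catalyst, locate its oxygen by alpha cleavage, and place the double bond between the unit's remaining carbons.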